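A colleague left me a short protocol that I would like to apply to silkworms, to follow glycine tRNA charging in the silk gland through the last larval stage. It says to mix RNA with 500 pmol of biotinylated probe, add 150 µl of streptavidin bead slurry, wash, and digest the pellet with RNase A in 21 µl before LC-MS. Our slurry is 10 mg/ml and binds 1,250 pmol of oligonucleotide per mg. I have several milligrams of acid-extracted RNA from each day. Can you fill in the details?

Reduce the slurry from 150 µl to 50 µl. The mass to start with is 1.25 times the probe amount divided by the binding capacity, which comes to 0.5 mg. The inherited volume supplies three times that. Those additional beads have almost nothing left to catch, yet their presence during a 21 µl digestion can take away most of your signal. The cause is unsettled, although less efficient digestion is suspected.

For each sample, incubate 250 µg of gland RNA with the probe for one hour at 50°C in 500 µl of 2× SSC at pH 4.8. Let it cool, bind it to the beads, and wash in the same solution.

Take the pellet up in 10 µl of buffer, then add 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. Leave it for ten minutes at room temperature and stop the reaction with 2.2 µl of 50% trichloroacetic acid.

Centrifuge, withdraw a set volume, and add a set amount of an internal standard such as leucine-enkephalin. Pellets hold varying amounts of wash, so measure the remaining supernatant to obtain the total. Combine the 2′ and 3′ glycyl-adenosine peaks and report (combined area ÷ standard area) × (total supernatant volume ÷ withdrawn volume).

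The bead recommendation rests on little evidence, so verify it before the time course. Process one day's RNA in triplicate with 25, 50 and 100 µl of slurry, and settle on the smallest volume whose signal is near the top. Confirm that the product disappears when you omit RNase or substitute an unrelated probe.

Should the peaks be small, draw on your ample RNA and go to 500 µg. Use the same input and slurry volume for every larval day. Signal need not scale in proportion to RNA, so dividing by input afterward will not reliably correct unequal loading.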